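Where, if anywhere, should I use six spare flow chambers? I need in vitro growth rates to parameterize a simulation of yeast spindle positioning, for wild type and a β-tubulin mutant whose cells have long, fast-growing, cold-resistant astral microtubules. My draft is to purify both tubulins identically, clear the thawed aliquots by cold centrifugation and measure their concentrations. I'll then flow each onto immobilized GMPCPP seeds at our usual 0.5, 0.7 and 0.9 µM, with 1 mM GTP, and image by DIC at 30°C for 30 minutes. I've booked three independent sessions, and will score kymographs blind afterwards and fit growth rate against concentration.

A kymograph records how quickly one seeded microtubule lengthens. The fit treats that speed as the response to a known concentration of free tubulin. For this to hold, the measured protein must be soluble when loaded and must remain unassembled, apart from negligible growth on the seeds, throughout imaging.

Cold-resistant polymer in a thawed aliquot is one concern, but centrifugation should pellet it, and measuring concentration afterwards accounts for the loss. Sparse seeds consume little tubulin, and 1 mM GTP is ample. What has not been shown is that the mutant stays soluble after warming. The usual concentrations presumably suit wild type, whereas long, fast-growing, cold-resistant microtubules suggest a tubulin that assembles more readily. Cellular regulators could contribute to that phenotype, but the purified mutant may well nucleate spontaneously at 0.5 to 0.9 µM.

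If it does, unseeded polymer will drain the free pool, most strongly at the highest concentration. Seeds could still give clean kymographs while the fitted slope comes out too shallow, handing the simulation a falsely low assembly rate constant. Polymer floating above the focal plane could go unnoticed. Identical purification and blind scoring would not remove this bias, and scoring afterwards would reveal it, if at all, only once all three sessions were spent.

The six chambers are therefore best used on the mutant before the first booked session. Run three at the planned concentrations for the full 30 minutes at 30°C, searching both the surface and the solution above it for unseeded microtubules, and compare early with late growth rates that day. If there is no stray polymer and the rates are steady and rise with concentration, keep the draft. If polymer appears or growth slows, use the other three chambers to try a lower series, perhaps 0.15, 0.25 and 0.35 µM, staying below the lowest affected concentration. Then run the booked sessions with the mutant in the range that gives steady, seed-only growth and wild type in its usual range.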